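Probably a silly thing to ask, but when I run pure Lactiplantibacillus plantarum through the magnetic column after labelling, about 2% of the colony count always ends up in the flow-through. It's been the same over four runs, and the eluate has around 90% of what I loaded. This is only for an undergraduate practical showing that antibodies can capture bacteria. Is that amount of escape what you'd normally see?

Yes, 2% in the flow-through is normal, and 90% recovery is a very good result. A few cells always pick up too little label to be held. The remaining 8% or so is within ordinary plate-counting error, and can also reflect cells lost in washes, left on the column or clumped into single colonies.

With four consistent runs, I'd leave the protocol as it is. For the practical, include a sample without antibody, where most cells should come out in the flow-through and washes, so students can see that capture depends on the antibody. Have them plate the labelled flow-through one or two tenfold dilutions less dilute than the eluate so that both give countable plates.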